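The first consequence of a treatment may have been replaced by another before anyone measures it. Applied together with a low dose of GABA, the insecticide lotilaner enlarges the first current through fly GABA receptors but shrinks subsequent ones. It possibly occupies an activating position before reaching its blocking site.

Bacteria that make brown pyomelanin offer another example. Its precursor can peak as colour emerges and nearly vanish during darkening, probably by oxidising, so late analysis can point to the wrong pathway. The mechanisms differ, but both endpoints conceal an earlier phase.

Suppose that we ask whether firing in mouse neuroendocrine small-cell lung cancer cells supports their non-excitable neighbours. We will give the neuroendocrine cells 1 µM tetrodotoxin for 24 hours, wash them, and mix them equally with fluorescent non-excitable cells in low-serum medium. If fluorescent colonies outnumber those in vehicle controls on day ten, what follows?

The count comes long after the treatment, when its initial effect may have reversed. Silence is the early phase here, like the enlarged current or the abundant precursor, and the neighbours encounter only its aftermath. Washout sharply raises the activity marker phospho-CREB in these neuroendocrine cells and increases their own colony formation, probably through compensatory hyperactivity. Extra fluorescent colonies could thus reflect extra firing, although we would be tempted to credit silence.

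Because withdrawal can stimulate, the question requires inhibition throughout co-culture. Compare vehicle, washout and 1 µM tetrodotoxin maintained for all ten days, and treat the non-excitable cells alone in parallel. Measure phospho-CREB before, during and at several times after block. Infer that firing supports the neighbours only if verified, continuous silencing reduces their colonies in co-culture while leaving them unaffected when grown alone.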